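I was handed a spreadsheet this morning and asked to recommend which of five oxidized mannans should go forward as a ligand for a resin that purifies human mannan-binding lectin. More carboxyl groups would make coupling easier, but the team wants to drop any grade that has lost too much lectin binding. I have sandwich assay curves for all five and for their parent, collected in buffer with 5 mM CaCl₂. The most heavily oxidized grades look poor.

Ordinarily I would shortlist from these curves, but 5 mM calcium can unfairly penalize carboxylated mannan, however greatly it exceeds the carboxylates. I might discard a usable grade. I'll request curves for every grade and the parent at 5, 30 and 100 mM calcium, held throughout each assay. For each, I'll calculate grade concentration over parent concentration at matching unsaturated, blank-subtracted signal. I expect only partial rescue. I'll judge the grades where those ratios stop falling, show the complete series, and confirm my choice on resin in the intended loading buffer.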